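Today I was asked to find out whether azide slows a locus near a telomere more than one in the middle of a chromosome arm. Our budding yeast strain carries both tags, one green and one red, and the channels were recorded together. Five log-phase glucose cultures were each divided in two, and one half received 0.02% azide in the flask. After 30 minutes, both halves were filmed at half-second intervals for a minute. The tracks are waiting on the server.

Before comparing two azide responses, I ask whether the cells received the drug in the same way. If one locus had been filmed after direct addition and the other after a sugar-free wash, the preparation alone could create something like a twofold gap in slowing, perhaps through different cytosolic acidification. Here both loci sit in the same cells. They shared the delivery, the exposure and whatever happened to pH and ATP, so a plain paired comparison is right.

First, I will check the tracks against the movies and correct for stage drift. I will keep cells in which both spots can be followed, applying the same inclusion rules to treated and untreated samples.

Second, I will calculate the ensemble mean square displacement for each locus in each half of each culture. The slope of a line through the first ten lags gives the effective diffusion coefficient, K. I will leave the intercept free, because the two colours may be localised with different precision.

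Third, I will calculate 1 − K(treated)/K(untreated) for each locus in each culture. Using each locus's own baseline matters, since the two may move at different rates even without the drug.

Fourth, I will subtract the mid-arm slowing from the telomeric slowing within each culture. That gives five paired differences, whose mean I will report with a 95% confidence interval. An interval wholly above zero supports greater slowing near the telomere. If it spans zero, I will say that these data do not resolve a difference.

Last, I will plot the five pairs and the underlying K values, and record the dose, timing, medium and direct addition in the methods. The question is which locus responds more to this treatment, and I can answer it from the existing movies.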